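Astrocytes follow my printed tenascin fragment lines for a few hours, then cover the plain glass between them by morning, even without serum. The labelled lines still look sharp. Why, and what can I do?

Most likely nothing is keeping them off the glass. Astrocytes secrete their own matrix, which can stick to bare glass within hours, even without serum. How much this matters varies between cultures, so check whether passivating the gaps stops the spread. The sharp lines suggest your print is intact.

Backfill after printing with PLL-g-PEG, 0.1 mg/mL in 10 mM HEPES, pH 7.4, for 30 to 60 minutes, then rinse. BSA rarely holds for long, and Pluronic needs a hydrophobic surface. Seed sparsely and wash off unattached cells after about an hour, since crowding encourages bridging.

Include an unprinted, backfilled coverslip, which should stay empty for the whole culture period. If cells instead detach from the backfilled pattern, the fragment may be too weakly adhesive, so compare with fibronectin lines. If they bridge the gaps, widen those to 50 µm or more. For cultures lasting many days, use covalently attached PEG.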